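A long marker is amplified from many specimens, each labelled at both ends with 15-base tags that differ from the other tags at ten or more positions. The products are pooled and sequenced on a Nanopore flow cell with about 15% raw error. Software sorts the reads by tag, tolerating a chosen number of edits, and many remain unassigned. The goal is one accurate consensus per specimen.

Tags d edits apart survive k errors when 2k + 1 ≤ d, suggesting k = 4. But tags average 15 × 0.15 ≈ 2 errors, and some exceed four. Indels also shrink separation, and flanking sequence can match. Loose matching therefore mixes specimens, which can raise consensus error roughly tenfold.

So require both tags within two edits, and gain depth by sequencing more. Treat 30 reads per specimen as the minimum and plan for 100 or more. These cutoffs rest on limited evidence, so monitor unused tag combinations and subsample against references to find where accuracy plateaus.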